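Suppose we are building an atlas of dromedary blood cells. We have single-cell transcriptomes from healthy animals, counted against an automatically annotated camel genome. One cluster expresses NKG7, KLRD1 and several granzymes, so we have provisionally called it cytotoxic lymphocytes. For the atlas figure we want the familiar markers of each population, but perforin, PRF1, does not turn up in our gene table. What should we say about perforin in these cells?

Notice that the cytotoxic programme is present with one conspicuous gap, and that software assigned the gene names. Dropout is a poor first explanation for losing a major marker from every cell. Searching unnamed loci is also incomplete, because the counts may bear another gene's name. Horses supply the precedent: in EquCab3.0 annotation, mast cell tryptase appears under RET, the symbol of an unrelated kinase.

We do not know that camels have such an error, so we test for it. Keep the cluster defined by its other markers, rank its genes by fold change, and ask which leading names have no business in a lymphocyte. Then, most importantly, fetch the proteins those loci encode and align them with human perforin. Compare length, overall homology and functional features, here the pore-forming domain, just as you would check the catalytic triad for tryptase.

If one matches, confirm that it is expressed alongside NKG7, show both names in the figure, and correct the mapping. If none does, report perforin as unresolved with this reference.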